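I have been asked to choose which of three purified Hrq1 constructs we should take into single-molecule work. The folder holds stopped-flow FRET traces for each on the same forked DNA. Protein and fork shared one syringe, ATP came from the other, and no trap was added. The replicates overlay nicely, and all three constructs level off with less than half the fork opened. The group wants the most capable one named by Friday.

My ranking would rest on those plateaus, yet every reaction was started with ATP. That order can hide about half of Hrq1's unwinding, even with pure monomer, and I cannot assume that each construct loses the same share.

I will therefore run each construct both ways: incubated with fork and started with ATP, then incubated with ATP and magnesium and started with fork. Both get five minutes at 37 °C and identical final concentrations. If the plateaus shift, the old traces were no measure of full capability. I will choose once I see whether the ranking holds in both orders.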